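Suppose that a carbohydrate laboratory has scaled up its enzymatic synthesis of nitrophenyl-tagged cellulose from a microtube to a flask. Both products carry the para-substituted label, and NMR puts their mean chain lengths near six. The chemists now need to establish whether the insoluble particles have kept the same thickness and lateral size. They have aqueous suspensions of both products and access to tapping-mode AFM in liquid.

The same cello-oligomer material can show nearly the same height on two supports while looking quite different in outline. Mica displays rigid sheets, whereas graphite displays softer circles and streaked scans. Round features on graphite are consequently no evidence of a failed scale-up, and a correct height is no evidence of a correct width.

Put both products on untreated, newly cleaved mica. Apply 60 µL at about 4 mg/mL to each 1 cm² piece, and leave it in room air for 16 hours. Wash with deionised water, clear the droplets, and confine 220 µL of 50 mM sodium acetate, pH 5.0, within a hydrophobic rim. Tap lightly with a cantilever near 0.25 N/m.

Draw several profiles through each solitary sheet, avoiding piles. Expect about 4 nm; heights of 8–10 nm point to double sheets or longer chains.

This guidance has a narrow, mostly qualitative basis, so verify that repeated scans reproduce the edges. State the support and the drying step with every dimension, because neither is known to preserve the suspended form.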